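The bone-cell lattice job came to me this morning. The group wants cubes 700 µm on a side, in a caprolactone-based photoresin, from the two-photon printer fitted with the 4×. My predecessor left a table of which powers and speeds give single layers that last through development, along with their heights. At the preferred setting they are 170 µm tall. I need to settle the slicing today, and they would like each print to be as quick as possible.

If I rushed this and sliced at 140 µm, I could hand over squat, twisted lattices or bare glass. The table tells me which exposures survive, but says nothing about whether one layer will hold on to the next in solvent. The usable distance may be something like a fifth of what it implies. Weakly crosslinked voxel ends would explain that, though the explanation is unproven and I need my own number for this resin.

So I'll start with blocks 100 × 100 × 700 µm, sliced at every 10 µm from 10 to 100 µm, at a few powers and speeds. Hatching, glass treatment and development will match the real job. From side images, I'll note damage and divide each developed height by the intended one. I want the widest slicing that dependably leaves whole blocks with a ratio near one.

Where blocks come out short, I'll bring the layers closer first. More power may just make a damaged block taller, and crawling along probably won't mend it. Whole but oversized blocks would suggest overcuring. Once slicing is fixed, I'll push the speed as far as the blocks tolerate, then compare one lattice before and after development.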